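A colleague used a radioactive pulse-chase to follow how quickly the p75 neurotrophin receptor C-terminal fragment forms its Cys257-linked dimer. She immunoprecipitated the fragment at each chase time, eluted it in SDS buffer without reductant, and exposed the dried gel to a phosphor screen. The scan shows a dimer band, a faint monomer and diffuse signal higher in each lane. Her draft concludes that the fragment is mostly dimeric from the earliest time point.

Lanes like these can arise when unreduced fragment is held in a smear, probably as aggregates, leaving too few counts in the monomer band. The apparent excess of dimer may therefore come from sample preparation. She should repeat the elutions with 1% β-mercaptoethanol, matching heat and timing throughout. That amount can clear the smear yet spare the transmembrane disulfide, which the customary 5% may break. Because the value rests on one laboratory's experience, she should first split one precipitate among 0%, 1% and 5%, checking that 1% restores monomer and keeps dimer.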